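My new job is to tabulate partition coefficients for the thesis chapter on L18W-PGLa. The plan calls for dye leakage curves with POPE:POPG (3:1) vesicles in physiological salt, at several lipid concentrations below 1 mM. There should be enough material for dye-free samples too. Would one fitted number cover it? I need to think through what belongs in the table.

One number won't do. Leakage coefficients here run up to about eightfold above tryptophan ones. Perhaps leakage includes later steps, perhaps spectra miss surface-bound peptide, or perhaps concentration ranges matter. I can't rank those.

I'll split spectra into free and bound bands, calibrate free peptide F against peptide in buffer, and calculate K = 55.3 M × (P − F)/(LF) from total peptide P and lipid L. This varies non-monotonically with both, so each composition gets a row.

I'll check both methods against recovery-corrected ultrafiltrates at three shared compositions, label the coefficients apparent, and prefer filtration wherever they clash.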